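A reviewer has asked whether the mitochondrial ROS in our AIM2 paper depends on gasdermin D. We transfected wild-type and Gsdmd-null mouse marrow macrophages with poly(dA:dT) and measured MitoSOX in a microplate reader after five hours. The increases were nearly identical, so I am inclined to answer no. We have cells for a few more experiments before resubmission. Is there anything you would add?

Add a 5 mM glycine arm alongside your current conditions, and show that it equalizes LDH release between genotypes. Pyroptotic rupture removes wild-type cells from the measurement, which can disguise greater ROS per cell. With glycine, the pores still function but the cells stay to be read.

Include mock-transfected controls in both arms. Supply glycine from one hour before transfection onward, remembering the dye solution, rinses and reading buffer.

Save medium before staining and work out LDH release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Should protected wild type still exceed the knockout, use less DNA or an earlier endpoint. Evidence for the approach is sparse, so this check matters for AIM2. Compare cell counts as well, since the knockouts can turn to apoptosis, which glycine won't prevent.

Normalize background-subtracted signals to the matching mock wells, and test the genotype-by-glycine interaction across independent preparations. If protection uncovers higher wild-type fluorescence, tell the reviewer that GSDMD appears to contribute. If both fluorescence and LDH match, report no sign of a large contribution at that time.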